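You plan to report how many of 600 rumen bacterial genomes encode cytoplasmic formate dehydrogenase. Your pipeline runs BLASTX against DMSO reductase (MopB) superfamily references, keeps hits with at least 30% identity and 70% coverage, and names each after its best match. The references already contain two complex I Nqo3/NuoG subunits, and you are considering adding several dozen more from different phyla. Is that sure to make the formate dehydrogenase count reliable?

No. Broader references might help a great deal, but they are not a proven fix. In this kind of search, apparent NuoG subunits that lack the metal ligand can be labeled formate dehydrogenase even with Nqo3 among the references, which inflates the count. The evidence is thin and the rate is not established. Whatever references you use, overall similarity cannot guarantee that one required residue is present, so check for it directly.

1. Run BLASTX on the nucleotide sequences with your planned thresholds, and translate the hits yourself. Existing annotations can cut selenoproteins short.
2. Align every hit with references whose ligand position is known. Include the highest scorers, because checking only borderline hits leaves the rest of your count untested.
3. Set aside sequences that are incomplete between the N-terminal iron-sulfur cluster and the ligand position. These cannot be judged either way.
4. Have a script tally cysteine or selenocysteine at that position, counting an in-frame UGA as candidate selenocysteine. If you also count other families, use their own requirements: aspartate for NarG, serine for DorA/TorA, and no protein ligand for AioA/IdrA.
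5. If nearly all formate dehydrogenase hits have the ligand, drop the exceptions and report the rest. If many lack it, inspect the neighboring genes of a few dozen of those hits.
6. Where the neighbors are formate dehydrogenase partners or selenocysteine machinery, recheck the translation and alignment before excluding anything. You may be looking at a real enzyme.
7. Where the neighbors are nuo genes, exclude the hits. This is when your larger NuoG collection is the first remedy to try.

Add the references if you wish, but repeat the residue tally on the new assignments, and count a rumen genome as positive only if at least one of its hits passes.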